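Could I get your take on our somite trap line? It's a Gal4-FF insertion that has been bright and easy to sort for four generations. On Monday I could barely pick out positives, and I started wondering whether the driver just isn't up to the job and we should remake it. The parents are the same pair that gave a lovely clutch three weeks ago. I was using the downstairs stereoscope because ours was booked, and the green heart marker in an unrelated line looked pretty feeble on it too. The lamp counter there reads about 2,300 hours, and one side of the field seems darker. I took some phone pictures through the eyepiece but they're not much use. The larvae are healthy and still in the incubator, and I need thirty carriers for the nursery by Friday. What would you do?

I'd keep the line and re-sort the same larvae on your usual microscope. The downstairs scope is almost certainly the problem, since an unrelated marker looked feeble on it too, and a driver that gave a lovely clutch from the same parents three weeks ago is clearly up to the job. At 2,300 hours, a metal halide lamp is past its usual life of about 2,000, and a mercury bulb is far beyond it. The dark side of the field also suggests a misaligned lamp, a worn light guide or a partly engaged filter or shutter.

1. Book half an hour on your own scope today, or borrow a compound scope with a 5x or 10x objective. Take a few of the heart marker larvae as a control. If both lines look normal, you have your answer.
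2. Anesthetize the larvae in about 0.016% buffered tricaine and sort with the room lights off. Roll them onto their sides to see the somites, and compare them with negative siblings so that yolk autofluorescence doesn't mislead you.
3. Go through the whole clutch, including Monday's rejects if you kept them. Expect about half to glow if one parent carries single copies of the driver and reporter linked together or the reporter is homozygous, and a quarter if they segregate independently from heterozygotes.
4. Collect 35 to 40 positives to allow for losses, and start feeding at five days if they reach that age before Friday. If numbers look tight, set the pair up again tonight as a backup.
5. Tell whoever looks after the downstairs scope about the lamp hours and uneven field.

In the unlikely event that the somites are still dim on a good scope while the hearts are bright, cross the driver to a fresh UAS reporter stock, because reporter silencing would be the next suspect. I expect you'll have your thirty well before Friday.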